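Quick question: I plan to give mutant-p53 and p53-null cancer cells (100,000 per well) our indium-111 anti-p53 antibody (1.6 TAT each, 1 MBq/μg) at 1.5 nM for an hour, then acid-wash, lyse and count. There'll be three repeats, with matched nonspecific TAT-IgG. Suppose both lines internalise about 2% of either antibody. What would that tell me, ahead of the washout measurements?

After one hour, acid-resistant counts mainly report entry into cells. TAT promotes that entry through surface association and endocytosis, neither of which involves p53. The antibody can meet its target only after entering, so any effect of p53 binding is more likely to appear as slower loss during washout.

One concern is that the conjugates could injure the cells, making uptake look alike through leakage or detachment. However, 1.5 nM antibody carries only 2.4 nM TAT, roughly a thousandfold or more below the micromolar concentrations associated with membrane toxicity. The radioactivity is also modest, at about 0.23 MBq/mL. Assuming 0.5 mL per well, 2% uptake gives roughly 0.02 Bq per cell, or 80 decays per hour. Even allowing for indium-111's Auger electrons, that is far too little to disrupt membranes or kill cells during the incubation. Toxicity is therefore an unlikely explanation.

A second consideration is that acid washing removes surface material without revealing where the remainder sits. On the same volume assumption, uptake amounts to roughly 90,000 antibodies per cell, but many may be in endosomes. This limits claims about nuclear delivery without affecting the comparison of total uptake.

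The result would indicate that both conjugates enter both lines to a similar extent, independently of p53 status and antibody specificity, as expected for TAT-mediated uptake. It would neither demonstrate nor argue against p53 binding, and it would give well-matched starting loads for the washout. That experiment should go ahead as planned, with specific binding expected to show as greater fractional retention of the anti-p53 antibody in mutant cells than in the other three combinations.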